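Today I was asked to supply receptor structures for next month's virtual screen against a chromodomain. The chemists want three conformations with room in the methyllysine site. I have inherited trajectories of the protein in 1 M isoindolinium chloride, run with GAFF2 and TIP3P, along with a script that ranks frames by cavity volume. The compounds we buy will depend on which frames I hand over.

Before ranking anything, I need to know whether the probes dispersed. These cations can π-stack despite their charge, leaving fewer to open the site, so my best receptors might be missing. I'll look for lasting stacks and a strong 3.5–6 Å peak in the ring-centre radial distribution. If I find them, I'll rerun with an uncharged dummy at each aromatic centre, setting dummy–dummy Lennard-Jones Rmin = 12 Å and ε = 0.0001 kcal/mol and zeroing its other pairs. I'll pick frames only once that peak disappears and the curve settles near one.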